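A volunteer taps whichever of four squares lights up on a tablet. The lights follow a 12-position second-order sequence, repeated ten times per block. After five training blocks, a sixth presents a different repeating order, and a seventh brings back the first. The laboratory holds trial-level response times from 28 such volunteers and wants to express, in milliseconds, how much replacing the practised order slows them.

The right score follows from what happens on each repetition. Let B be the practised response time and C the slowing when the order first changes. Ignore drift for now.

Within two or three repetitions, predictions start moving away from the old order. If this saves a(k) milliseconds on repetition k, transfer responses take B + C − a(k). When the original returns, readjustment adds a temporary delay r(k), giving B + r(k).

Average each block, and subtract the mean of blocks 5 and 7 from block 6:

**Whole-block cost = C − mean a − (mean r)/2.**

Both extra terms lower the answer. To recover C, we must measure while a is still small, against a baseline containing no r.

First fix the windows. Let E be a person's median correct response time on trials 3 to 26, skipping the two unpredictable opening targets, and L the median on trials 97 to 120. Then plot the group's per-repetition medians through blocks 5 to 7, and compute for each person:

**Initial cost = E6 − L5.**

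Substitute E5 for L5 if rest or warm-up affects the starts of training blocks.

The fall during block 6 contains both the growth of a and ordinary drift. Block 5 estimates that drift, so:

**Adaptation = (E6 − L6) − (E5 − L5).**

Recovery is the decay of r, scored separately as each return repetition's excess over baseline. Block 7 should enter a drift correction only from its fourth repetition onwards.

Report the whole-block cost too. Given comparable baselines, its gap from the initial cost estimates the dilution. A flat transfer curve implies negligible a, and then pooling wins on precision.

These windows rest on sparse gaze evidence and are unvalidated for response times, so check split-half reliability before ranking volunteers. Also, a may reflect dropping old predictions without learning new ones, and C need not be pure sequence knowledge.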